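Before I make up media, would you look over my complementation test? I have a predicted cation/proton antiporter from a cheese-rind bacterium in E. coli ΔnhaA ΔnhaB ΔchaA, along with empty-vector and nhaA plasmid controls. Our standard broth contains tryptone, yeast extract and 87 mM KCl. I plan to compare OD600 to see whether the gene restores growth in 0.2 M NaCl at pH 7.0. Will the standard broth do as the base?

Most people would simply add NaCl to the usual potassium broth, and here that is the right choice.

The KCl becomes a problem when you test for K⁺/H⁺ antiport by rescue from alkali. It lets the host grow by itself at pH 8.0, and moving to pH 8.5 can stop true positives, so that test is best run at pH 8.0 without it. Your challenge, however, is sodium at pH 7.0. There is no alkaline stress for potassium to relieve, and the triple mutant remains sensitive to sodium in this broth. Go ahead as planned.

1. Prepare the base with 10 g tryptone and 5 g yeast extract per litre and 87 mM KCl. Make one portion with 0.2 M NaCl and one without, and set both to pH 7.0, avoiding NaOH.
2. Grow the candidate and both controls in the portion without NaCl, with the appropriate antibiotic and any inducer your vector needs.
3. Match the starters to the same OD600, then inoculate both media at 1%. Use several independent colonies of each strain.
4. Shake at 37 °C and read OD600 against sterile broth after 24 hours. Sodium-stressed cells may take around half a day to get going even when complemented, so do not discard clear tubes early.
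5. Check that all three strains grow without NaCl. With NaCl, the nhaA strain should grow and the empty-vector strain should show little or no growth.
6. If those checks pass, score reproducible growth of your candidate in NaCl as restored sodium tolerance. If it fails, check expression and try lower NaCl concentrations beside the vector control, since its activity may be weak.

Rescue would be consistent with Na⁺/H⁺ antiport, which you can confirm by adding sodium to everted vesicles and following acridine orange dequenching. It would leave open whether the protein also transports potassium.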